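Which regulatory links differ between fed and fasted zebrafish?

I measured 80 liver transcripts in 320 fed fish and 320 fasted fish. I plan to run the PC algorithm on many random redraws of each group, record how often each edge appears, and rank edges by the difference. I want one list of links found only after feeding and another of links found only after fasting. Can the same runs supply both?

Best answer: A hasty list can mislabel weak shared links as unique when one group has more observations and so detects more. With unequal groups, you would bootstrap both at full size for links unique to the larger, but subsample the larger to match for links unique to the smaller.

You have 320 fish in each group, so neither has that advantage and there is nothing to match. Go ahead. Draw 320 with replacement from each group repeatedly, refit, and rank by fed frequency minus fasted frequency. Reverse the sign for your fasting list.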